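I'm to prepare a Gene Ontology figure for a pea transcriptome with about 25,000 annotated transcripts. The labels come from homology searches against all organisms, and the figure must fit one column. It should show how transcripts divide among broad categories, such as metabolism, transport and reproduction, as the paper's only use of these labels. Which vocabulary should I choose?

Whatever I choose will be a fixed list deciding what gets represented, and such lists tend to serve common cases at the expense of unusual ones. I know that pruning the ontology by taxon can erase specific plant processes lodged under animal headings. A short standard vocabulary also hides fine distinctions. Either would matter if I were predicting detailed functions or hunting for a particular enriched process.

But the harm depends on needing those specific terms, and my figure asks only for broad categories. That is what the plant GO slim, a small set of general terms, is for. A custom vocabulary would supply detail that I'd immediately collapse.

I'll map the annotations to the standard plant slim, count each transcript once per category, and draw the bar chart.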